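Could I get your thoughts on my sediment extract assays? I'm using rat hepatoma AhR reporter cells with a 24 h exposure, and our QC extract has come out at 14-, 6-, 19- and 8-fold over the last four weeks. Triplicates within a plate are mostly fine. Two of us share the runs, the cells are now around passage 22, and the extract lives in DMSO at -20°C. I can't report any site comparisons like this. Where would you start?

I'd start with the raw counts from those four runs, alongside who ran each. Good triplicates point to a difference between runs, and my first bet is the vehicle baseline, since small changes there swing fold induction enormously.

- If vehicle counts vary while QC counts hold, suspect the medium or cell handling. Serum and medium both contain AhR agonists, so use one serum lot, keep medium dark, and agree on seeding density and feeding times. Even DMEM stored dark can activate AhR, and serum damps this unpredictably. That may matter less by 24 h, so check whether 10 µM of the antagonist CH-223191 sharply lowers your vehicle signal. If so, try dosing into the day-old medium and recheck.
- If QC counts vary while vehicle holds, suspect dosing. Extract components can precipitate as DMSO absorbs water. Warm the vial closed, vortex, sonicate briefly and make single-use aliquots in amber glass.
- If both vary, compare cell counts, confluence and luciferase reagent handling.

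The alternating results would fit an operator difference if you take turns. To test that, each dose half of one plate with your own vehicle, QC and TCDD dilutions. If you agree, compare your seeding next. Passage alone fits poorly with a seesaw, but thaw an earlier vial if the scatter persists.

For site comparisons, run extract dilutions against a TCDD curve on every plate and report bioanalytical equivalents per gram of dry sediment, which cancels much of the variation between runs. Resume once the QC equivalents agree within about 30% over three runs.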